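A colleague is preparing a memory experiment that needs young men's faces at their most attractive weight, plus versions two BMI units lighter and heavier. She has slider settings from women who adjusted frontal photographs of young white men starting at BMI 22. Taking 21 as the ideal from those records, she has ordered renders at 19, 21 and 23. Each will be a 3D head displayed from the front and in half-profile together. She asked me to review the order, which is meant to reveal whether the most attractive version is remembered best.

Most people would reuse the existing ideal, as she did. However, preferred weight depends on how a face is displayed. Expect two-view 3D heads to be set roughly one and a half BMI units heavier than frontal photographs, enough to erase the apparent preference for slimming. Her "heavy" version could be as attractive as her "ideal", which would undermine the memory comparison. New raters or different men behind the transform matter much less.

I recommend these steps before rendering.

1. Take the provisional centre from two-view 3D data, even from other raters. Failing that, add about 1.4 to the photographic value, giving 22.4.

2. Build separate fat and muscle transforms, since BMI mixes them. Rank faces on each component, controlling for age, height and the other component, and average about ten at each extreme. Use new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype), with fifteen steps spanning ±4 units.

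3. Have the same pilot raters adjust both formats in randomized blocks. Average their 3D-minus-photograph differences to estimate the local offset. Include front-only 3D if viewpoint needs separating from rendering.

4. Test each format against 22 before any pooling, because the photographs alone can drag a combined mean downward.

5. Keep psychological contrasts, such as short-term versus long-term attractiveness, within a format, and check for interactions with format.

6. If the 3D mean falls near the slider's midpoint, rule out indifference by inspecting individual trials, confirming that the change is visible or shifting the range.

She should then centre her three versions on the pilot's 3D optimum. The pilot matters because the suggested offset rests on a few young white male faces from one laboratory. Its cause is unknown, and neither display is known to reflect real-life preferences better.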